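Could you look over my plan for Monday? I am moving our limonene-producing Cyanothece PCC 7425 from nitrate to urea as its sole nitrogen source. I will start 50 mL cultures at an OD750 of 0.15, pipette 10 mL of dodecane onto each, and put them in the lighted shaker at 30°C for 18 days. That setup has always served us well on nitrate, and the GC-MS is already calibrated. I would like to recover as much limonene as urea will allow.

Hold the dodecane back until Thursday, 72 hours after inoculation. Your experience on nitrate is misleading here, because the same overlay inhibits this strain when it is dilute and living on urea. So few cells probably release little limonene in three days, and catching it costs you growth needed for the rest of the run.

On Monday, wash the cells twice without nitrate and start them on 1 mM urea. Supply another 1 mM roughly every four days, keeping any single dose at or below 2 mM. Once the 10 mL overlay is on, leave it there.

The delay has limited evidence behind it and may not be the ideal length, so set up three flasks each for Monday addition, Thursday addition and no solvent. Mirror these on nitrate at twice the molarity. Express growth as a fraction of the matching solvent-free flasks, then pick the schedule giving the most limonene per liter of culture, counting what you removed in samples.

Waiting only reduces the harm. Plan on at most about half your nitrate yield.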